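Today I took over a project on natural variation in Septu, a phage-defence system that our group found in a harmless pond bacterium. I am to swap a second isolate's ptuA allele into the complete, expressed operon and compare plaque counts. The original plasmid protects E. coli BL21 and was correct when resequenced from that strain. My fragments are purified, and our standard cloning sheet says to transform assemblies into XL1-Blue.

I will transform straight into BL21, since it demonstrably maintains the working system. XL1-Blue is untested. If active Septu harms it, I could recover only broken operons and mistake them for a weak natural allele. That risk is extrapolated from sparse evidence on another system, but avoiding it is worth getting fewer colonies. To check, I can try a wild-type assembly in both strains. I will sequence several whole plasmids before counting plaques, and if they keep showing different disabling changes, I will switch hosts before screening more.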